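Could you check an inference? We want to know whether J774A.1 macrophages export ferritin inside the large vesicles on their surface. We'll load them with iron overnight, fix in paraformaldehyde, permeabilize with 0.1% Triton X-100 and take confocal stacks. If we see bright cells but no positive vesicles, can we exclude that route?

Your inference needs an exposed structure to outlast processing, and anything that processing removes looks as though it never existed. When heart explants stop yielding cells in serum-free culture, for instance, the harvesting enzyme has probably stripped the coating that they crawl on. Your detergent can likewise clear away vesicles while cell bodies remain bright, so you could dismiss a real export route.

Fixation doesn't secure these vesicles, which come off in only 0.01% SDS with 0.004% Triton. Switch to 0.0015% SDS with 0.0006% Triton in PBS for 8 minutes at room temperature, and wash once, gently. Before interpreting a negative, confirm that vesicles remain and that a known internal cargo stains. Even then, about half may have escaped your count.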